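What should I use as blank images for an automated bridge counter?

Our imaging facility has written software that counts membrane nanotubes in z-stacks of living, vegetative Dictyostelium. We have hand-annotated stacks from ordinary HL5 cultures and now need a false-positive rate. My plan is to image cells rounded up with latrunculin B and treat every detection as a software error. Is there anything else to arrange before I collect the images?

Make your blanks with 50 µM cytochalasin D. Your current plan would penalize the software for finding real structures, because Dictyostelium produces around 25-fold more nanotubes in 10 µM latrunculin B. Microtubules may hold these up even though the cells have rounded and lost F-actin. Switching to latrunculin A will not help, as tubes also appear at 5 µM.

Collect four image sets: solvent only, each of cytochalasin D and latrunculin B at the doses above, and the two together. Equalize DMSO, allow 20–60 minutes at 22 °C, and leave the drugs on. Acquire slices 0.2–0.5 µm apart without fixing, which damages tubes.

Have someone inspect the stacks for connections lying above the substrate, using brightfield or a freshly added membrane dye. Latrunculin B should supply a rich positive set, while the combination checks that cytochalasin suppresses even induced tubes. Support for this recipe is limited, so that inspection matters.

Once the cytochalasin images are confirmed empty, report 100 × software detections / cells imaged as false detections per 100 cells.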